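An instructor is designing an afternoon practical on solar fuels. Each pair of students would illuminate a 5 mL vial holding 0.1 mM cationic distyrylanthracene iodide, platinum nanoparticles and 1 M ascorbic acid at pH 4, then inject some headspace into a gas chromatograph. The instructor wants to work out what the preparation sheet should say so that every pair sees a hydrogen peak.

A peak requires active catalyst, and for one known salt of this kind, only the aggregates are active. At 0.1 mM it stays dissolved in 1 M ascorbic acid, so simply combining these ingredients gives no detectable hydrogen. Assembly must therefore be a separate step.

Sodium iodide at 25 mM supplies it. The required volume of 1 M stock is 5 mL × 25/1000, or 125 µL, counted within the total. Annealing cuts output roughly tenfold, so the vials should stay unheated.

Rehearse with salted and unsalted vials of your own dye. When salt brings brighter glow, scattering and hydrogen, put "add iodide and mix quickly" on the sheet.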